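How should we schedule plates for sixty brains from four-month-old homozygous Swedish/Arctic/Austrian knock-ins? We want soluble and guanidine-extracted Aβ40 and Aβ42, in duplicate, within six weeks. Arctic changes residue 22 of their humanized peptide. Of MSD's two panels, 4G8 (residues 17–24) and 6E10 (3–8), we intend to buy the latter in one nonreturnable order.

Your schedule commits everything to the detector whose site is unmutated. An intact site doesn't guarantee the lower detection limit, because background, accessibility and target processing matter as well. With so little amyloid, committing to 6E10 could mean repeating plates that fall below range.

Although Arctic sits within its epitope, 4G8 appears to be more sensitive in these mice. Only one laboratory says so, and why or by how much is unknown.

Give the first week to one plate of each, loaded with the same pooled extracts. Dilute serially from neat soluble fraction and 1:20 guanidine fraction, matching guanidine in the standards. Order whichever quantifies each peptide at greater dilution with acceptable linearity and spike recovery, or 4G8 if the purchase can't be split. Then allow three plates plus a spare, since each well reads both peptides, and add Arctic peptide standards to the order if absolute amounts matter.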